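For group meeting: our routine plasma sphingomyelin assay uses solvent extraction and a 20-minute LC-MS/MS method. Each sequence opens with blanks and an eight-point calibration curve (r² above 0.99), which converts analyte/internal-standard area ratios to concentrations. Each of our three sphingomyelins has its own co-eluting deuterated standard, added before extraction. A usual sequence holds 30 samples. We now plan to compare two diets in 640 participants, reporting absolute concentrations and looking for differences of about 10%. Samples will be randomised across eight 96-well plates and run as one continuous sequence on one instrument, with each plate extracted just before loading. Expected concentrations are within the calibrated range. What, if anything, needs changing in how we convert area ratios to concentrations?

The instrument reports analyte signal relative to deuterated standard. An opening curve converts that ratio correctly only while the amount of standard added and the relative response of the two compounds remain as they were at calibration.

A usual sequence takes 30 × 20 minutes, or ten hours. The proposed one takes 640 × 20 minutes, or almost nine days before blanks and calibrators, and spans eight separate extractions. The high r² describes the opening fit and says nothing about whether it holds that long.

Extraction losses, ion suppression and a general fall in sensitivity should affect each analyte and its co-eluting standard alike, so these largely cancel. The calibrated range is also adequate. Changes in the standard itself do not cancel, however. If its working solution evaporates, is remade or is dispensed differently on a later day, the ratio moves exactly as though the plasma concentration had changed. Adding 10% more standard lowers the result by about 9%. Relative response may also drift as background or tuning changes. Neither is certain to happen, but ten-hour runs do not establish nine-day stability, and an opening curve cannot reveal a later shift.

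Randomisation should keep such shifts from systematically favouring one diet. They would still add scatter around a 10% effect, and they would bias the absolute concentrations being reported. Calibration therefore needs to follow the extraction batches. There is room, because 80 samples per plate leaves 16 wells free.

Each plate's ratios should be converted using its own eight-point curve, extracted with that plate and its blanks using the same internal-standard solution. Since each plate still takes over a day, aliquots of one pooled plasma should also be extracted on every plate and spaced through its injections, with preset limits for rerunning that are well inside the 10% difference sought.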